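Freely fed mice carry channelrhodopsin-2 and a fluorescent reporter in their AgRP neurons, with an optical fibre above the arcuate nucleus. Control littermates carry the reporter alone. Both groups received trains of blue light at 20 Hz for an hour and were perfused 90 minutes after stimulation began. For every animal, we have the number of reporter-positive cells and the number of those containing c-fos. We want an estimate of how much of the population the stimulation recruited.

The actuator here is a light-gated cation channel, and that determines what the counts mean. A neuron is scored only if its stimulus leads to c-fos protein. That link can fail with a Gs-DREADD, which can raise phosphorylated CREB in AgRP neurons and sustain feeding without detectable c-fos, making phosphorylated CREB the proper endpoint. Channelrhodopsin directly depolarizes the cell, and sustained spiking admits calcium and induces Fos. The ordinary derivation therefore applies.

Let a mouse have N reporter-positive cells, of which F contain c-fos, so its labelled fraction is p = F/N. Let b be the fraction labelled without stimulation, estimated by the control mean. If light recruits a fraction r of the remaining cells, then p = b + r(1 − b). Rearranging gives r = (p − b)/(1 − b).

Insert the stimulated group's mean for p. Because cells in one animal share a fibre placement, obtain the confidence interval by resampling whole mice within each group. The result estimates the share of previously unlabelled neurons driven past the staining threshold, and no replacement marker is needed.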